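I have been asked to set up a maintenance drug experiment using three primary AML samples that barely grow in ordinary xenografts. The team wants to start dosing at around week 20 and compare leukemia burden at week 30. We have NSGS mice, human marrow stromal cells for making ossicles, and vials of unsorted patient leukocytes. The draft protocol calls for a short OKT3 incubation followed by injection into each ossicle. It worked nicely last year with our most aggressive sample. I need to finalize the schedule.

The drug comparison depends on mice staying healthy for months, so I need to consider the surviving donor T cells first. Brief OKT3 treatment can control them after intravenous injection yet fail after injection into an ossicle. Graft-versus-host disease could then take the animals before there is any leukemia to treat. Perhaps the antibody only coats T cells, which are cleared better from blood than from a niche, although that is untested. Last year's success is little comfort, because vigorous AML seems to suppress or outcompete the survivors.

I will switch to intravenous delivery, which colonizes ossicles about as well, even without irradiation.

1. I will let the ossicles develop for 4–8 weeks.
2. I will incubate the leukocytes with 1 µg OKT3 per million cells for 15–30 minutes, without washing.
3. I will inject 0.4–1.0 million cells per mouse intravenously, including mice without ossicles to measure the niche's contribution.
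4. I will check weight and clinical signs regularly, and stain blood about monthly for human CD45, CD3, CD33, CD34 and CD14.
5. I will score at least 1% human CD45-positive cells bearing CD33, CD34 or CD14 as engraftment. At least 1% bearing CD3 means T-cell expansion and closer welfare checks.
6. I will harvest at about 30 weeks, or earlier at humane endpoints, analyzing each ossicle separately from mouse marrow. Weak grafts live mainly in ossicles, so negative blood does not establish failure.
7. I will confirm patient mutations in sorted blasts and compare variant allele frequencies between the input and replicate mice.

If the team needs local injection, I will physically deplete T cells or purify blasts first. Some samples may fail by either route. The evidence is thin and other laboratories' results are mixed, so I will check T-cell control and engraftment with these three samples before committing to the drug cohorts.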